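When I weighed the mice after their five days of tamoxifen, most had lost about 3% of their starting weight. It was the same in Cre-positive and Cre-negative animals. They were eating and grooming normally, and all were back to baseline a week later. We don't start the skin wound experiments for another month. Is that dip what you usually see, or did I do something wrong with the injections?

A dip of about 3% is common with a five-day tamoxifen course, and nothing here suggests a problem with your injections. Tamoxifen briefly reduces appetite, and daily handling and the oil add to that. Equal loss in both genotypes points to the treatment itself rather than Cre or your deletion, and full recovery with normal behavior is reassuring. An injection injury would more likely show as an individual mouse that is hunched, has a swollen abdomen or keeps losing weight.

Keep the same regimen for future cohorts and weigh daily during dosing. Loss approaching 10% deserves a closer look and a word with the vet, subject to your protocol's limits.

A month is a good washout before wounding, which matters because tamoxifen acts on estrogen receptors and can affect healing. Your tamoxifen-treated Cre-negative littermates are the right controls for any remaining effect. When you shave them, check that the skin is pink and in the resting phase of the hair cycle, since dark, growing patches heal faster and tamoxifen can shift the timing.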